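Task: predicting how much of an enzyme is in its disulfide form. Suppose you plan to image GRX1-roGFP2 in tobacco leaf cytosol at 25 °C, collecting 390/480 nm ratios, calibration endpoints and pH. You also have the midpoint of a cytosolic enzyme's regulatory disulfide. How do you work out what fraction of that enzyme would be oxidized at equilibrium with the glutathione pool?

The input most easily overlooked is the sensor's midpoint. Purified GRX1-roGFP2 titrates around 10 mV more negative than the −280 mV customary for free roGFP2. If leaves share that shift, borrowing −280 mV would make an enzyme that is about 30% oxidized appear half oxidized. Its size in cells is unsettled, but calibrating your own construct is a workable course.

1. Purify your fusion and free roGFP2. Incubate them in parallel for 2–3 hours in degassed DTT mixtures at pH 7.0, with potentials of −323 + 12.85 ln([oxidized DTT]/[reduced DTT]) mV.

2. Convert each ratio R using that protein's endpoints: OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Here k is the oxidized intensity at 480 nm divided by the reduced intensity. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] for the midpoint E°′.

3. Test the titration in triplicate with oxygen strictly excluded. Start from both redox states, read at 3 hours and later, and repeat with fourfold more concentrated buffer at unchanged ratios. If the midpoint moves, repair the titration before continuing. If both proteins are stable and agree, take their common value. If a steady gap exceeds the scatter, take the fusion's value.

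4. Obtain separate leaf endpoints. Treatment with 10 mM DTT and 25 mM H₂O₂ works in Arabidopsis roots, so confirm that both give plateaus in tobacco. Calculate OxD and E, then subtract 59.16 × (pH − 7) mV. Add a sensor of overlapping range if you approach 10% or 90% oxidation.

5. Calculate the enzyme's oxidized fraction as 1/{1 + exp[(Em − E)/12.85]}, where Em is its two-electron midpoint at the cytosolic pH.

Report the prediction with the sensor midpoint and pH. If you have no purified protein, use −290 mV and give the range obtained by moving E 10 mV either way.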